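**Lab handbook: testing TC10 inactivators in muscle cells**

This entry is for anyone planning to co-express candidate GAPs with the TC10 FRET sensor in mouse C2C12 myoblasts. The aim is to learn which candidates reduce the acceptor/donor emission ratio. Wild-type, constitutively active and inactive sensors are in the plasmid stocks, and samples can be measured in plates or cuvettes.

1. Express all three sensors in two sets before screening, because preparation can set the baseline. In HEK293T, wild-type TC10 reads nearly fully active in fixed monolayers but at baseline in starved, trypsinized, chilled suspensions, which would conceal GAPs.
2. Grow one set unstarved on poly-L-lysine. At 48 hours post-transfection, fix with 1.0% formaldehyde in PBS for 15 minutes, wash twice with PBS and read in place immediately.
3. From 48 hours, serum-starve the other for 6 hours in medium containing 2.0% bovine serum albumin. Wash with PBS, trypsinize briefly and hold unfixed in cold PBS on ice until reading.
4. Compare wild type with identically handled mutants, since they mark each preparation's ceiling and floor.

Is the attached preparation sure to work? In HEK293T it dependably reveals p50RhoGAP's effect. The same baseline pattern isn't established for myoblasts, so here it is something to try with this check. Screen candidates against sensor alone in attached, unstarved cells by default, and choose cuvettes only when suspended wild type remains well above the floor.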